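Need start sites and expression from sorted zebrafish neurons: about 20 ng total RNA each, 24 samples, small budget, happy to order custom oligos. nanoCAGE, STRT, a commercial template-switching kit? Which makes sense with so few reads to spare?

I'd use STRT with custom barcoded, UMI-containing switching oligos. Your 20 ng is ample, early pooling keeps 24 samples cheap, and oligo-dT priming wastes few reads on rRNA.

Start with about 12 to 15 PCR cycles and aim for 3 to 5 million reads per sample. Put a common spacer between the barcode and the Gs to reduce barcode bias, spread conditions across pools, and filter strand-invasion artifacts. Pilot two samples first.

Choose nanoCAGE if the RNA is partly degraded or you need nonpolyadenylated transcripts, accepting more rRNA reads. A kit saves setup time but costs more, and you need one that specifically retains 5′ ends, as standard full-length kits give poor start-site data.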